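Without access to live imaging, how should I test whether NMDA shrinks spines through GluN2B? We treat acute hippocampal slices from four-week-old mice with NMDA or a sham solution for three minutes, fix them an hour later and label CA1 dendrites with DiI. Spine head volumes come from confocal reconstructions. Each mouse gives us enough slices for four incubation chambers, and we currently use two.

Add 2 µM conantokin-G to your two spare chambers, starting at least 40 minutes before stimulation and keeping it present until fixation. That gives you sham and NMDA conditions in both vehicle and peptide.

For each mouse and pretreatment, calculate fractional loss as 1 − (mean head volume after NMDA ÷ mean head volume after sham). Then compare vehicle and peptide losses with mice as replicates. A much smaller loss in peptide supports GluN2B dependence. The full effect is only around a seventh of spine volume, and fixed spines have no individual baselines, so use pilot variance to set your animal numbers.

The choice of antagonist matters most. Conantokin-G competes at the GluN2B glutamate site, and occupation of that site by agonist starts shrinkage independently of ion flow. With the more familiar Ro 25-6981, an allosteric inhibitor, spines still shrink despite a halved current, so you could wrongly rule out GluN2B. Ifenprodil may mislead you similarly.

The peptide's selectivity is incompletely mapped and includes GluN2A/GluN2B receptors, so confirm genetically if you can.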